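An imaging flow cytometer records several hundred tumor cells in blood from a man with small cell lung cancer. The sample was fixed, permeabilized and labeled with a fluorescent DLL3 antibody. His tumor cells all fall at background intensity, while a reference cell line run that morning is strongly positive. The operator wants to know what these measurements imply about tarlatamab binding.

Fluorescence requires the antibody's epitope. For an antibody against DLL3's cytoplasmic tail, signal therefore reflects N, the molecules with that epitope intact. Tarlatamab binds extracellularly, so its potential targets are surface molecules from N + V, where V represents splice variants losing only the tail epitope. Finding N near zero leaves V unknown, and reference cells cannot reveal this patient's V.

Hence, report "cytoplasmic epitope not detected". Stain unpermeabilized cells for the extracellular domain, and sequence the transcript's tail-encoding region alongside a positive control. Surface signal plus altered splicing supports a false negative, although clinical evidence remains sparse.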